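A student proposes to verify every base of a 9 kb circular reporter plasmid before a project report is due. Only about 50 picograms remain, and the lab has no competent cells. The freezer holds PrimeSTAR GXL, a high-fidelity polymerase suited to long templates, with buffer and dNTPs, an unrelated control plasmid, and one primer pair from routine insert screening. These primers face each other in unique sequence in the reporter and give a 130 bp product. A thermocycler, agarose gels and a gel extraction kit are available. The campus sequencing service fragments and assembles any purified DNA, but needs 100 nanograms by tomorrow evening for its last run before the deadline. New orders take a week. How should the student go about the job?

Fifty picograms is about five million copies, and the service needs two thousand times that mass. Without cells or new primers, I have only PCR with a pair that apparently copies 130 bases. But is that really all they can copy on a circle?

With a long extension, the forward primer can run past the reverse site and continue around the plasmid. The reverse primer can do the same in the other direction. Those two long strands are complementary over nearly their whole length, and when they anneal, their recessed ends can be filled in. That gives a linear molecule of about 9.13 kb, containing the entire plasmid with the screening segment at both ends. Any displacement of the starting end by the polymerase would offer another route to it. Since the service fragments and assembles DNA, a linear copy will do.

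My main doubt is competition. The long molecule contains internal primer sites, so it keeps generating the short product, which amplifies more efficiently. Routine screening tells me little about the outcome, because its brief extension never allows a full lap. With ample time, long strands can also be regenerated each cycle, and each weighs seventy times as much as a short one. A small minority of molecules could therefore supply enough mass. Yield is a real risk, but I see no better route with these supplies.

Polymerase errors worry me less, since scattered mistakes should disappear in the consensus from many starting templates. The unrelated plasmid offers no useful rehearsal unless it happens to carry both sites. Bases beneath the primers are a subtler gap, though each site's second, internal copy should derive from the template.

I am sure enough of the geometry to try, and only moderately hopeful about yield. The student should run several GXL reactions today with about 5 pg each, roughly thirty cycles and ten-minute extensions, keeping half the plasmid for a retry. Then they should gel-purify the band near 9 kb, pool 100 ng for submission, and close the assembly at its duplicated ends.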